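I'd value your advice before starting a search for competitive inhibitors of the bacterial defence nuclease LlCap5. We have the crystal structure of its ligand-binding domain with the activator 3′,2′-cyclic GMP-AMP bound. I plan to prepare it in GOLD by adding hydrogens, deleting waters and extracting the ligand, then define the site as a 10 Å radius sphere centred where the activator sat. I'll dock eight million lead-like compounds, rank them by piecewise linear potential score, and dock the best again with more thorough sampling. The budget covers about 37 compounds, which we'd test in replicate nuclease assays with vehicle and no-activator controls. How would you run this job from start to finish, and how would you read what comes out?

I'd first check protonation and keep any neighbouring subunit that contributes to the pocket. A 10 Å radius should accommodate the dinucleotide site. Deleting waters could lose some bridging contacts, but that is a normal screening compromise, and it would cost you candidates without making an assay-confirmed inhibitor false. Redocking the activator to within roughly 2 Å is a sensible setup check.

Then I'd run the fast screen, thoroughly redock roughly the top ten thousand, and inspect the best poses. Scores tend to favour larger molecules and predict affinity poorly, so I'd cluster by scaffold and choose 37 diverse, soluble compounds that reproduce the activator's key contacts.

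I'd assay with activator near its half-maximal concentration, since saturation would hide weak competitors. Reproducible hits should get dose responses, with detergent and an unrelated nuclease to exclude aggregation, DNA binding or metal chelation.

So go ahead, expecting anywhere from none to a few weak hits. Call one competitive when its IC50 rises with activator concentration, ideally supported by direct binding.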